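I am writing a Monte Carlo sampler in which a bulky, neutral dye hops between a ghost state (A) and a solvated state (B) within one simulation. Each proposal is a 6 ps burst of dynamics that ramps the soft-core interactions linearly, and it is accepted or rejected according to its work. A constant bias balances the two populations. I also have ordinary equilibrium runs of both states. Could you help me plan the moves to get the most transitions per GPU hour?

Each work value your sampler records is a free-energy change plus whatever the burst dissipated. During a linear ramp, water remains inside the emerging dye until it is squeezed out near the end. That wasted work lowers acceptance, and a constant bias cannot remove it.

Build the proposals on enveloping distribution sampling, leaving the soft-core terms in place:

U = −(kT/s) ln[(1−λ)exp(−sU_A/kT) + λexp(−s(U_B−E)/kT)]

Extract the mean μ and standard deviation σ of ΔU = U_B − U_A from each equilibrium run. Let E follow (1−λ)μ_A + λμ_B, and try s = −10kT/(|μ_A−μ_B| + 2σ_A + 2σ_B).

Although you want both states in one simulation, avoid the customary positive s, which would weaken coupling just when water overlaps the dye. Negative s strengthens it, reeling ΔU toward E and emptying the cavity earlier.

Accumulate work with the varying offset included. Before your acceptance test, add E(1) for insertions and subtract it for deletions.

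This use goes beyond the evidence from ordinary hydration switches, so compare accepted transitions per hour with your linear version, then freeze the parameters.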